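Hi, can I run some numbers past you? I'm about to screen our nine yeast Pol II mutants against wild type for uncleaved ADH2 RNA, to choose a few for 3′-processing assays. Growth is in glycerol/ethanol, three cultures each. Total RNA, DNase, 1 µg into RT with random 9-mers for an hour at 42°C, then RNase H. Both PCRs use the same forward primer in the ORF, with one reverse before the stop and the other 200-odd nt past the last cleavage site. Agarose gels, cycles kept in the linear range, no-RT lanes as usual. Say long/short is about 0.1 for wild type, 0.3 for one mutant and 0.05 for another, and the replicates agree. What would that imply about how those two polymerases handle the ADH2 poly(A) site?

I'll follow the transcript from the polymerase. If it is cleaved, it supports only the short PCR. If it remains intact 200 nucleotides past the last site, it supports both. Long/short therefore tracks uncleaved RNA relative to total ADH2 RNA. RNA that is cleaved while the polymerase carries on gives no long product, so I am not measuring termination.

Before extraction, uncleaved RNA can be processed late or destroyed in the nucleus, while mature mRNA decays separately. A mutant could shift the ratio by changing either lifetime. That would require a threefold or twofold change in relative survival to explain everything. It is possible, particularly in a sick strain, but altered coupling between elongation and cleavage is the more direct explanation for a polymerase mutation. Simply making less ADH2 RNA largely cancels out.

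Next, random priming captures RNA regardless of polyadenylation, and DNase with clean no-RT lanes excludes genomic template. Incomplete cDNAs and poorer amplification penalise the long product, while its length increases staining. These biases should be shared across strains of similar RNA quality, so they preserve the ranking, although 0.1 does not literally mean 10% readthrough.

I would conclude that the first mutant has about three times the wild-type proportion of uncleaved ADH2 RNA, consistent with less efficient or later cleavage. The second has about half, consistent with more efficient or earlier cleavage. Faster and slower elongation, respectively, could produce this, but the ratios do not establish that. I would take both into the 3′-processing assays, which can distinguish altered cleavage from altered RNA survival.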